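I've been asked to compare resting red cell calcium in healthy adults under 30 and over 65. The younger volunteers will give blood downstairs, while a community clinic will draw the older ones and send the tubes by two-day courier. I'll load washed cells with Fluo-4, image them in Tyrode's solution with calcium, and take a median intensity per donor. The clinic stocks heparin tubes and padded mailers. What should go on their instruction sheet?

Those mailers could give me a false age effect. Healthy human red cells kept in heparin or EDTA at room temperature read brighter with Fluo-4 within three days, and only my older group travels. I'll specify fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes, 4°C throughout, and imaging within 72 hours, with matching storage for the younger group.

Why the brightening? Warm cells use glucose faster, and ATP falls in storage. That might let calcium build up, but the link is unproven. Swollen cells could instead take up or retain dye differently. My instructions are the same either way, though I mustn't call the rise a calcium leak.

Labs don't all get the same result, so I'll first hold several donors' heparin and CPDA blood at 4°C and 22°C for two days, shaking occasionally. Then I'll redraw them into heparin and process everything identically in one session. A condition passes if hemolysis stays near fresh levels and the signal shift, scatter included, is small beside the age difference I'm seeking. Provided it passes, the clinic gets cold CPDA.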